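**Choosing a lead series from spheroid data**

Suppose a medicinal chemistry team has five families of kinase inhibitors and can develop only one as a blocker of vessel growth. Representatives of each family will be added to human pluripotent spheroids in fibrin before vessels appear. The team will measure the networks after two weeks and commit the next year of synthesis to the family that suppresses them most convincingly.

Media that yield similar control networks can yield very different responses to one inhibitor. This happens in a human pluripotent line differentiated in fibrin. With added VEGF and FGF2, DAPT prevents evident vessels, while without them it only makes vessels thinner and shorter. LDN-193189 shows the opposite bias, as supplementation understates the loss it causes. Omitting the factors because controls grow well could thus eliminate a valuable chemical family, and always including them could eliminate another.

Each representative should be applied on days 2–12 in serum-free LaSR, both alone and with 50 ng/ml VEGF plus 20 ng/ml FGF2, with renewal every three days. Express final area, branch count, length and diameter relative to network-forming vehicle controls in the corresponding medium. Tabulate the two media side by side, adding separate scores for sheets and rounded cells.

The team should favor a family that suppresses vessels reproducibly in both if it wants broad activity, and should retest any family that is strong in only one before committing its synthesis budget.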